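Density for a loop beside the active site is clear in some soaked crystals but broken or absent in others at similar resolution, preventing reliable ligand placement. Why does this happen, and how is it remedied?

Most likely the loop has several conformations, and crystals differ in their occupancy of whatever orders it, often a cofactor, metal or the ligand itself. Overall resolution says little about such local order. Compare unsoaked, mock-soaked and ligand-soaked crystals to find the cause.

1. If order tracks cofactor or ion density, or the loop borders an empty cofactor site, saturate that partner, typically at 1 to 5 mM, throughout growth, soaking and cryoprotection, unless your ligand needs its pocket.
2. If it tracks ligand occupancy, soak longer at higher concentration, or co-crystallise.
3. If mock soaks disorder it, reduce DMSO and standardise pH, timing and cryoprotection.
4. If it tracks cell dimensions, control dehydration and seed from one good crystal.

Meanwhile, avoid merging different states, check ligands with polder or PanDDA maps, and leave unsupported residues unbuilt. A variable loop can itself produce PanDDA events, so check that the density fits the compound. If disorder persists, try another crystal form.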